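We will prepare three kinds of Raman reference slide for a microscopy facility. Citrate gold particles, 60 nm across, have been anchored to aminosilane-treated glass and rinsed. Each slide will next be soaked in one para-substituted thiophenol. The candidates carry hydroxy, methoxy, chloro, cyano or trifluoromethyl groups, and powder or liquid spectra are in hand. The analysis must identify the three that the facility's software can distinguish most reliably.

The usual approach is to choose reporters by brightness and spectral separation, and its flaw is that it ignores colloidal stability. That matters when thiols are added to freely suspended citrate gold. They displace citrate, and electron donors such as hydroxy and methoxy leave too little negative charge to keep particles apart. In that setting, candidates should first be shortlisted by strongly positive Hammett σp.

Here the particles are anchored to glass before they meet any thiol. They do not need to stay suspended and will never be pelleted. All five candidates therefore remain eligible, and selection will proceed by spectrum.

1. We will coat replicate slides with each candidate, holding concentration, solvent and soaking time constant, and then rinse off unbound reporter. A slide soaked in solvent alone will serve as the blank.
2. We will record spectra at several positions per slide with fixed wavelength, power and exposure. These will replace the powder and liquid references, because binding to gold can shift bands and change their relative strengths.
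3. We will remove cosmic-ray spikes and apply the same baseline correction throughout. Bands that also appear in the blank will not be used for identification.
4. We will divide each candidate's marker band height by the baseline noise, and drop any candidate whose marker is not consistently detectable across the slide.
5. We will repeat acquisitions at one position to check for fading or new bands. If either appears, we will lower the power and collect the spectra again.
6. We will calculate correlations between the mean spectra of the remaining candidates. For each possible trio, we will find its most similar pair, and choose the trio for which that correlation is lowest. Signal strength will break ties.
7. We will confirm the choice by having the software identify newly prepared slides with their labels withheld.

If hydroxy or methoxy belongs to the best-separated trio, it will be used.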